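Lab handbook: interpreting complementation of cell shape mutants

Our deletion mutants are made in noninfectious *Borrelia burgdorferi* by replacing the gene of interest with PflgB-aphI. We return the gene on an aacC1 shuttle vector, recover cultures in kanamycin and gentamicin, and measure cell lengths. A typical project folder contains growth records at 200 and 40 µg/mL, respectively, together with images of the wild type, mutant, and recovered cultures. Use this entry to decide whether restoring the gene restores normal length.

Establish that the cultures contain the vector before interpreting their lengths. PflgB-aphI can increase the gentamicin minimum inhibitory concentration (MIC) roughly fourfold, to about 80 µg/mL. Untransformed mutants can then grow at 40 µg/mL and look like a failure to complement.

1. **Test the deletion mutant itself, ideally before transforming.** Wild-type cells cannot reveal the cassette's effect. Include a strain without either marker and an aacC1 strain to define the usable range.
2. **Prepare twofold gentamicin dilutions in at least duplicate.** Final concentrations of 10 to 640 µg/mL bracket the likely dose. Add 100 µL of culture at 20,000 cells/mL to 100 µL of double-strength drug.
3. **Incubate for at least four days at 34°C in 5% CO2.** Inspect five or more dark-field views per well. Score any motile spirochete as growth, because sparse cells may not change the medium's color.
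4. **Read the color several days later.** Slow growth takes time to turn wells orange or yellow. The MIC is the lowest concentration that leaves wells red and free of motile cells.
5. **Select with at least 80 µg/mL gentamicin and the usual 200 µg/mL kanamycin.** Gentamicin must meet the mutant's MIC and sit well below the resistant strain's. Doubling the mutant's MIC allows for heavier inocula, although this margin is unvalidated. Remeasure for each background, cassette, or semisolid medium, since the guidance rests on limited liquid-culture evidence.
6. **Maintain a no-DNA control at equal density throughout.** It reveals whether the mutant eventually grows under real selection conditions.
7. **Recheck cultures recovered at 40 µg/mL.** Passage them at the higher dose alongside the mutant to remove untransformed cells. Confirm the construct by PCR in all candidates.
8. **Compare lengths using fresh images of confirmed cultures.** A return toward wild-type length supports complementation. Earlier images may mostly show the original mutant and cannot establish that rescue failed.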